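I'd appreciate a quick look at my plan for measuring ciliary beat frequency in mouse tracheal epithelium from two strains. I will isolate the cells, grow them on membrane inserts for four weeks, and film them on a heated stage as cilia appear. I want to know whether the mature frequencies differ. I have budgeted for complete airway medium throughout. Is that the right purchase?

Yes, it is. Complete medium is dispensable when freshly dissected mouse trachea only has to keep its beat frequency for twelve warm hours. For that job, early evidence supports sodium chloride, potassium chloride and glucose, though plain saline fails.

Your cells have to grow and differentiate for four weeks, and salts and glucose provide no amino acids or vitamins. Feed both strains on the same schedule, then film them at the same culture age and temperature. Buy the complete airway medium and use it throughout, as you planned.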